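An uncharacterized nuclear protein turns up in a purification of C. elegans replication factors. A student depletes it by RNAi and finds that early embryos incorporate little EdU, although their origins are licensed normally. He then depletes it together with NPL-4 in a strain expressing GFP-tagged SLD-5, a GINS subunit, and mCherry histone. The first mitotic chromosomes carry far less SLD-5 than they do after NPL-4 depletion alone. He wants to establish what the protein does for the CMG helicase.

Question 1. Has he shown that the protein assembles CMG?

He has not. Depleting an activation factor can also remove CMG from mitotic chromatin, despite GINS having been recruited earlier. Both defects reduce EdU incorporation, and both are compatible with normal licensing.

Question 2. Which experiment separates the possibilities?

He should examine GINS as replication starts, on chromosomes still condensed from meiosis. Because unwinding drives their decondensation, either defect keeps them compact, and bound protein stands out.

He depletes the candidate alone, alongside untreated embryos, a cdc-45 RNAi control for assembly failure and an mcm-10 deletion control for activation delay. He films the female pronucleus, beside the polar body, from the end of meiosis II through decondensation. Waiting for pronuclear migration misses the event. He then times decondensation and compares chromosomal with nucleoplasmic SLD-5, taking cutoffs from the controls.

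A delay with SLD-5 absent from the chromosomes means failed assembly, given normal licensing and nuclear SLD-5, though it could conceal an additional activation role. A delay with SLD-5 persisting points to failed activation, and he should confirm that CDC-45 is also bound.

Question 3. How should he follow up an activation result or a negative one?

For activation, a short EdU pulse should show reduced early synthesis. A strong block should prevent TIM-1 accumulation and yield few RPA foci, unlike rnr-1 RNAi, which stalls active forks. He should also test whether the candidate needs CDC-45 or GINS to bind chromatin, as known activators do. Its binding may be visible only when activation is delayed.

A negative result may reflect weak depletion or redundancy. He can tag the endogenous gene with GFP, apply GFP RNAi, verify signal loss and use mCherry reporters, remembering that mCherry may partly impair CDC-45. In mcm-10 deletion worms, losing a partly redundant activator should lengthen the delay while CMG still accumulates. He should also watch the AB cell divide, since segregation may first fail there.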